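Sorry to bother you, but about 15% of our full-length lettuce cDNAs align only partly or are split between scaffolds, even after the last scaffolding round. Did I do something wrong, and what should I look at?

Probably not. Gaps and short scaffolds commonly break genes in a genome as repetitive as lettuce, and scaffolding adds no missing sequence.

First, trim vector and poly(A) tails, then realign the problem cDNAs with GMAP or minimap2 in splice mode. Align them to the published Salinas reference too, since those failing there as well may be chimeras or contaminants.

For the rest, look at where the alignments stop. Breaks at Ns suggest exons in gaps, so try gap filling. Splits at scaffold ends indicate missed joins, which L_RNA_scaffolder can make, though you'll then need independent transcripts for validation. Jumps between scaffold interiors suggest paralogs or misjoins, so check identity and read pair support before breaking anything.

If many genes remain fragmented, long reads are the surest fix.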